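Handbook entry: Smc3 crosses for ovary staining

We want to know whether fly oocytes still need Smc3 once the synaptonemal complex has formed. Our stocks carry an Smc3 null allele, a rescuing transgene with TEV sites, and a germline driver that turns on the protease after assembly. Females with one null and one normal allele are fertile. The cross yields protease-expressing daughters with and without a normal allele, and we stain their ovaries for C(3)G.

Most people first pick the protease-expressing sisters with a normal allele as negative controls. However, these flies build cleavable subunits into the structure and then lose them, which null/+ flies never do. That baseline can hide about half the effect.

1. Compare induced females having only cleavable Smc3 with matching sisters lacking protease, because the baseline must suffer no cleavage. Keep the protease transgene heterozygous in the parent to obtain them.
2. Score induced cleavable/+ females as a partial-loss group with their own uninduced controls, because they will probably be intermediate.
3. Include protease-expressing wild-type and uninduced null/+ females to separate toxicity from dosage.
4. Confirm normal assembly, since the question concerns maintenance.
5. Record the stage when only C(3)G dots remain on chromatin in about 30 ovarioles per genotype, because shifts can be small. Use Mann-Whitney tests.
6. Repeat with another cleavage site and with degradation to test for fragment effects.

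Results differ between labs, so measure the heterozygote shift in each of our stocks.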